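Dear student,

A cytosine changed to thymine can record where a bacterial regulator has sat, if the regulator is fused to an editing enzyme. Such marks are inherited, so they ought to accumulate. Yet they can peak after about a day and then recede across targets, probably because cells bearing harmful edits divide more slowly.

Someone sampling late might blame the construct, when the cells in which it worked best have probably just been outnumbered. Any tool that taxes its host can hide its own success this way, which brings me to your plan.

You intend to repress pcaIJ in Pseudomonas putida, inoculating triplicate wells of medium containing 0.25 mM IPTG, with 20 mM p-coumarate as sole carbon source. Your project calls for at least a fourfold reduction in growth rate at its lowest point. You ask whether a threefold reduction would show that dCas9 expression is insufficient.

Your tool would be taxing its host from the first minute, so the lightly taxed could inherit the culture. Think of the strongly repressed cells as the heavily edited ones, and of your growth curve as the late sample. You might rebuild a promoter that was adequate all along. I can't promise that selection is the mechanism, and your cells could differ in knockdown without differing in sequence.

A threefold result would describe only that schedule. With this target, the same dose given in early exponential growth can slow cells about fivefold. Whereas the editing experiment calls for a timely harvest, yours calls for a later start.

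Keep your planned wells, and add a set that receives IPTG once ln(OD) rises linearly. Leave more than three doublings for existing enzyme to thin out, and read for at least 24 hours altogether. Compare sliding-window minima against an induced non-targeting control at similar density, and raise dCas9 expression only if both timings fall short.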